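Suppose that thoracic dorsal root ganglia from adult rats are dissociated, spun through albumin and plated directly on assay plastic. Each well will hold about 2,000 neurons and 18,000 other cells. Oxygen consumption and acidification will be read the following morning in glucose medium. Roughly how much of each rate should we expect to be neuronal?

The figures give the numbers of two very differently sized kinds of cell. Numbers translate into shares of a flux only when output per cell is similar, and otherwise they shortchange the more productive kind. An answer of one tenth would thus undervalue the neurons. Even an estimate adjusted for size can wrongly hand half the acidification to glia, if it assumes that they are strongly glycolytic.

The working expectation is that most of both rates is neuronal, probably because of the neurons' size, so purification may well be needless. The evidence is too sparse to supply a percentage. To obtain one, rinse the weakly attached neurons from sister wells shortly after plating, and assay these alongside intact wells next morning. Confirm by staining that the other cells stayed. For each background-corrected readout, multiply the washed-to-intact rate ratio by the intact-to-washed ratio of non-neuronal counts, and subtract from one to estimate the neuronal share.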